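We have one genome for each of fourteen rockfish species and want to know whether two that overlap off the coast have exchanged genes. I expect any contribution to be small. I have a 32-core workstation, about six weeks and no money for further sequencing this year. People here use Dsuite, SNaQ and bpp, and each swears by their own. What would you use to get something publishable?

I'd use bpp for the main result, with Dsuite as a quick screen and cross-check. Because bpp uses branch lengths as well as topologies, it has better power for small contributions and can estimate direction. If your two are sister species, it's also the only one of the three that can test them. SNaQ is better for exploring an unknown network, but tends to miss weak events.

Spend the first week on a species tree and Dsuite's D and f-branch across all fourteen, mapping to an outgroup reference if possible. Then run bpp on all fourteen and on four or five: your pair, their closest relatives and any rival donor. Fit both sets with and without any major gene flow elsewhere, because with one sequence per species, support for a few percent introgression can appear or vanish with those choices.

Extract 2,000 to 4,000 noncoding loci of 500 to 1,000 bases, at least 10 kb apart, avoiding repeats and paralogues. If you have reads, keep heterozygous sites and use the phase option, since each fish then supplies two sequences. Time a 200-locus pilot, then fit each direction of gene flow with two chains apiece, at about eight threads per chain. Start the fourteen-species runs first, on a fixed tree and random halves of the loci, with fewer threads each so more run at once. Aim for agreeing chains and ESS above 200.

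Report phi with its interval and a Savage–Dickey Bayes factor for each fit, and check it under a second prior. Claim introgression only if support persists across species sets, models and halves, and call conflicts unresolved, even if D is significant. Keep the last two weeks for simulating data with 0%, 1% and 5% introgression. That shows what you could have detected if your model is right, which helps make even a negative result publishable, though one fish per species can miss recent local hybridisation.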